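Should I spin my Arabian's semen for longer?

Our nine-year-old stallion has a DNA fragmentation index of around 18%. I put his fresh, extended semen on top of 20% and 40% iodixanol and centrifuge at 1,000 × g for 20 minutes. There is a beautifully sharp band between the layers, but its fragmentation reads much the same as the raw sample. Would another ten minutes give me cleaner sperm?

Extra time won't help, because the damaged sperm have already reached their resting place. Nearly all stallion sperm, including dead and fragmented ones, are too light to enter 40%. Your sharp band is therefore a mixture. The useful dividing line is near 30% iodixanol, or 1.163 g/ml, with most good cells on the lighter side.

Keep your centrifuge settings, run at room temperature, and move the semen into the middle of the tube:

- The bottom layer is 2 ml of 40%.
- The middle layer is 2 ml of semen at 30%, made from one part gel-free semen, one part warm extender and two parts 60% stock.
- The top layer is 2 ml of 20%.

Afterward, throw away the surface band, which is largely misshapen sperm, and pipette out the band just beneath the 20% layer. Stay clear of the one resting on 40%.

Losing half the cells or more is normal. This hasn't been widely validated or tested for pregnancy rates, so check each band's fragmentation, viability, motility and morphology against his raw semen.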